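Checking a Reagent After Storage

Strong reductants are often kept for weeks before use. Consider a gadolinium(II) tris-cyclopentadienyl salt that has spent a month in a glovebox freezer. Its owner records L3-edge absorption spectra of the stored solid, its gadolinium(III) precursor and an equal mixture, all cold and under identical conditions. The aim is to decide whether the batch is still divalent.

Oxidation state is normally read from peak position, but this ion's added 5d electron lowers the peak by 1 eV at most, so good material looks oxidized. Instead, calculate d²μ/dE² for all three normalized spectra with the same grid and light smoothing. The precursor's faint shoulder produces an extra minimum 2–3 eV below its absorption maximum, and the mixture should show it weakened. If both show it and the stored solid does not, at comparable noise, the batch is predominantly divalent. A remnant indicates Gd(III). Quoting purity requires a mixture series.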